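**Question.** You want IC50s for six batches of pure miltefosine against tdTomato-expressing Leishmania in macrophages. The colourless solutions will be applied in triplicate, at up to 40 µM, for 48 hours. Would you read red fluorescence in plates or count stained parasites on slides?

**Model answer.** A plate reader views drug and target together, and credits the target with any signal at its wavelength. Bacterial spores lacking dipicolinic acid can seem full of it, for example, because other material absorbs the same ultraviolet light.

In infected macrophages, flavonol aglycones at tens of micromolar add red background, probably their own glow, which mimics surviving parasites. It can resist washing and subtraction, so their IC50s require counts.

To glow in this channel, however, a drug must absorb the green excitation light. Miltefosine is colourless and cannot, and fluorescence is known to work for it. Choose the plates. Calculate inhibition from background-corrected readings as 100 × (1 − treated/vehicle), and fit each batch's IC50.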